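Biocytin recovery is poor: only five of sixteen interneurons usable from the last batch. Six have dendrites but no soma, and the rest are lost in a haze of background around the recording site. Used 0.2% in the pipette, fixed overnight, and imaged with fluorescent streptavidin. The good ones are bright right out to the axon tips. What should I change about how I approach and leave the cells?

Your staining works, so I'd change the withdrawal first and the approach pressure second. The missing somata most likely left with the pipette, and the haze is probably biocytin blown into the tissue before sealing.

1. Approach with less pressure. Use just enough to keep the tip clean, roughly 20 to 30 mbar once in the tissue, and choose your cell before entering the slice. Aim to seal within a minute.

2. Limit attempts at each site. After a failed seal, move a few hundred microns with a fresh pipette, and change slices after two or three failures. If haze persists, fill the very tip with biocytin-free internal and backfill with your usual 0.2%.

3. Choose somata at least 40 to 50 µm deep, where the tissue holds them better, and allow 15 to 20 minutes for filling.

4. Leave as though pulling an outside-out patch. In voltage clamp, with the test pulse running and no suction, retreat along the pipette axis a few microns at a time over a minute or two. The capacitive transients should shrink and the resistance climb toward a gigaohm before you lift away.

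5. Watch the soma as you go. If it follows the tip, stop, let it settle, and try small sideways and upward steps. If this keeps happening, use slightly smaller tips, around 5 to 7 MΩ, and gentler suction at break-in to avoid drawing in the nucleus.

6. Leave the slice in flowing ACSF for 10 to 15 minutes before fixing to wash out extracellular biocytin.

For the next batch, note the number of approaches and whether each cell resealed, then compare with the images. Lost somata should track failed reseals, and haze should track slow or repeated approaches. Haze after a single quick approach points instead to rupture on withdrawal. Check the tip afterward too, since a blob stuck to it usually means you took the nucleus.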